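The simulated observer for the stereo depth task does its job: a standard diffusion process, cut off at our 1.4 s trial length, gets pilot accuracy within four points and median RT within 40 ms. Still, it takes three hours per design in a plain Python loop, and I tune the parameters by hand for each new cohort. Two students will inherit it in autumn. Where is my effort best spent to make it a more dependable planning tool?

Put your effort into speed first, then automated fitting. The model matches your pilots overall, so I would keep it while checking its slowest responses.

1. Save a reference run with its parameters, accuracy and RT quantiles, so you can check later changes against it.

2. Compile the loop with Numba, keeping your current time step. A speedup of 50 times or more is common, bringing three hours down to minutes. Vectorising across trials in NumPy is a good alternative if you want fewer dependencies.

3. Replace hand tuning with an optimiser. Fit drift, boundary and non-decision time to choice proportions, timeouts and the 10th, 30th, 50th, 70th and 90th RT percentiles, using SciPy's differential evolution with a fixed simulation seed. PyDDM is better if you would rather maintain less code. Either way, treat the 1.4 s cutoff identically in data and model.

4. Compare simulated and observed timeouts and late accuracy. Practised observers may accept weaker evidence as even an unpenalised deadline nears, so a simple cutoff can overpredict both. This isn't universal, but if your pilots show rare timeouts and accuracy approaching chance at 1.4 s, compare fixed and collapsing boundaries, allowing drift variability in both.

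5. Check that you can recover known parameters from about 100 simulated datasets of pilot size, then predict a cohort you didn't fit.

6. Draw simulated participants from the fitted spread of parameters, since identical observers usually overstate power. About 1,000 experiments per design estimates power to within three points.

For the handover, leave a repository with pinned package versions, one configuration file and a worked example. Have each student reproduce a planning result unaided while you are still available.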